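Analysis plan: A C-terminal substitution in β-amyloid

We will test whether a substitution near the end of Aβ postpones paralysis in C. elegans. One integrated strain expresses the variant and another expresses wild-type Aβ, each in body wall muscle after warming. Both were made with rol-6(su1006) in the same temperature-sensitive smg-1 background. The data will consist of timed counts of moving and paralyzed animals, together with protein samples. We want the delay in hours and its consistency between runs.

The two strains will be compared directly. Co-injection markers confound this assay when a Roller strain is set against one marked with intestinal GFP, because Rollers tend to paralyze later and can appear protected. Here both strains are Rollers on the same background. The wild-type strain is already the right reference, and no marker adjustment or additional control strain is required.

1. We will raise synchronized animals at 16°C and transfer them to 25°C as third-stage larvae. A pilot will fix the first observation between 12 and 18 hours after transfer, early enough to catch onset in both strains.
2. Each genotype will contribute three populations, together exceeding 100 animals. We will count paralyzed worms at two-hour intervals, applying one criterion throughout.
3. The whole assay will be performed on at least three occasions, always with the strains side by side.
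4. For every occasion, we will graph the fraction not paralyzed against time and take T50 as the point where the curve crosses one half.
5. The effect will be T50(variant) minus T50(wild type) from that occasion. We will report the individual differences, their mean and their spread. Positive values indicate a delay.
6. Samples taken about 24 hours after transfer will be immunoblotted for Aβ. Monomer and oligomer signals will be summed over each lane and divided by the loading signal.

A consistent delay with comparable Aβ levels will be taken as support for the substitution slowing paralysis. If the variant strain contains less Aβ, we will report that lower expression could explain the delay. If the differences scatter around zero, we will report no detectable effect at the resolution of this assay.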